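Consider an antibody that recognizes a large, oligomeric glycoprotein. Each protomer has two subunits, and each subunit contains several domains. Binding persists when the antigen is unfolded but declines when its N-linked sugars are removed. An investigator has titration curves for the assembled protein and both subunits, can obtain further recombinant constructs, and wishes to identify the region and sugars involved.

Subdividing only positive subunits assumes that whenever a domain binds, every construct containing it also binds. Yet each construct is synthesized, folded and glycosylated as a separate molecule. A common host guarantees neither equal exposure nor equal processing. The assumption can indeed fail, although examples are scarce and their mechanism is unproven. Hence the first rule is to assay every domain alongside the subunits and intact antigen, whatever the subunits showed.

Next, dependence on sugars specifies neither position nor class. Even affinity for free mannose is compatible with needing complex glycans. Hence the second rule is to knock out each N-linked site of a binding domain in turn. With A denoting area under the titration curve, A(mutant)/A(wild type) measures retained binding, and a marked decrease nominates a contact.

Lastly, a glycan needed by a fragment may be unnecessary in the assembly. Hence the third rule is to test single and combined candidate knockouts, and a regional deletion, in intact soluble antigen. Without a loss there, the assignment stays provisional. An epitope bridging protomers may appear in no fragment and must be mapped in the oligomer.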